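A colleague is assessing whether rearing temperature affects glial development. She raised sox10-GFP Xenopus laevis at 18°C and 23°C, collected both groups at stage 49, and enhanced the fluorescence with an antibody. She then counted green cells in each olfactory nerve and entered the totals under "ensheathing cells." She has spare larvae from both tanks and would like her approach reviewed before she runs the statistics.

Recount both groups using vimentin antibody (1:250, two nights at 4°C) and a nuclear stain. Score fusiform cells whose processes enclose axon bundles, working through the entire nerve depth. A typical nerve holds about 300 of these putative ensheathing cells. Enhanced or not, sox10-GFP reveals only a few round, largely superficial cells of unknown type, so temperature could alter the sheath without changing her totals. The evidence rests on one line and other labs report mixed results, so she should first view both labels together in a few spare larvae.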